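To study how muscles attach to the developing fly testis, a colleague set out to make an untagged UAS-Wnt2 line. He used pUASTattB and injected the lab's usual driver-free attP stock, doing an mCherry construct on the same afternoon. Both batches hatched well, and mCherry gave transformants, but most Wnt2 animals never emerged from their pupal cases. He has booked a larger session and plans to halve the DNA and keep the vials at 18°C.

He should reclone before injecting again. Good hatching followed by Wnt2-specific death suggests toxicity, probably from hsp70 promoter activity that needs no Gal4. Numbers, dilution and cooling may all fail against it. An attB UAS vector with gypsy insulators flanking the cassette can recover lines and is the better first choice for untagged Wnts.

That fix is not widely tested, and results with the related ligand Wg vary between labs. He should therefore move mCherry into the same backbone and site, and compare larval, pupal and adult survival before scaling up.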